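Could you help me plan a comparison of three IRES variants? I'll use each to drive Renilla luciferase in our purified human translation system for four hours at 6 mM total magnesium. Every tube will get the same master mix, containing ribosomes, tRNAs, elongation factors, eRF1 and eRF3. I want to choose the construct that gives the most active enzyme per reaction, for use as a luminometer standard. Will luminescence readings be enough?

Yes, rank the constructs by luminescence. The quantity you want is active enzyme yield, and the activity assay measures it directly.

Light becomes misleading when it is used to judge termination. In long reactions of this kind, leaving out eRF1 and eRF3 barely reduces activity even though some product shifts into slower bands. That result differs between labs, so anyone studying termination should check their own mixture with and without the factors, using a blot as well. Your tubes all contain both factors, and your choice rests only on how much working enzyme each produces.

Add equal molar amounts of the three templates to aliquots of the master mix, in triplicate, and include a tube with no template. Incubate them together for the four hours. Dilute the products identically so that the brightest falls within the luminometer's linear range, and keep the interval between substrate addition and reading constant. Subtract the no-template background, average the replicates, and make your standard from the construct with the highest activity per reaction.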